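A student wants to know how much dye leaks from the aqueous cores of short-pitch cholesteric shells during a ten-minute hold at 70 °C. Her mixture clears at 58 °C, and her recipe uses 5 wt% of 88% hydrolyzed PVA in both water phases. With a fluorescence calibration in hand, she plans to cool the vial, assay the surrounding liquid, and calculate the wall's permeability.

**What could inflate her permeability?** Shells with this PVA can withstand heating, then rupture seconds after turning cholesteric again. Spilled dye would be mistaken for diffusion.

**What should she change?** She should use 5 wt% PVA of at least 98% hydrolysis in both phases. That preserves shells and largely removes the anchoring change near clearing. Longer chains alone do not help.

**When can she trust the assay?** Survival evidence is qualitative and from one mixture family, so she should first confirm that intact shell counts match before heating and after cooling.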